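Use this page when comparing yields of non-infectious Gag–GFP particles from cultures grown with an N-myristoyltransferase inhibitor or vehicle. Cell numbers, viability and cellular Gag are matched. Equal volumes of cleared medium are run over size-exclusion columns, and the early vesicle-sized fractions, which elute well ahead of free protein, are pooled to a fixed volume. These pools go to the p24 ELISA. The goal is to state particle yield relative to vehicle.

In unfractionated medium, soluble Gag can push p24 upward even when this kind of inhibitor stops particle release. Here the column has already removed free protein, so the ordinary ELISA comparison is appropriate.

1. Lyse the pools with kit detergent to expose the enclosed antigen.
2. Assay duplicate dilutions beside standards to obtain concentrations within the calibrated range.
3. Correct for dilution and divide treated by vehicle, since the input and pool volumes match.
4. Report that ratio as relative particle-associated Gag yield. An extra pelleting step is unnecessary because the particles are already separated.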